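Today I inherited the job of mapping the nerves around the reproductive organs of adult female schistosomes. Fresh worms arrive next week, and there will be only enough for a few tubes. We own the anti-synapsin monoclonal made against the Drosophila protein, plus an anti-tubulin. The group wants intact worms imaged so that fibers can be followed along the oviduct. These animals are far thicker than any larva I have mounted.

Thickness makes me want to reach for Proteinase K, but better access is useless if the epitope is gone. In cercariae the enzyme harms synapsin staining, and even a short exposure often removes tubulin signal from nerves while flame cells keep shining.

I'll therefore begin with the enzyme-free larval recipe. It calls for 2 hours in 4% formaldehyde, a rinse in PBS containing 0.3% Triton X-100, and 20 minutes in 1% SDS in PBS. Then I rinse, block, and give each antibody a night at 4 °C, washing thoroughly between them.

This isn't established for adults, so my first run must be a pilot. For each antibody I'll split identically fixed worms, adding a brief digestion to just one half. With microscope settings held constant, I'll assess superficial nerves, deep nerves and excretory cilia individually. Losing superficial nerves only after digestion would suggest epitope damage. Good surface labeling that fades with depth in undigested worms would suggest limited access or imaging depth. If those worms are uniformly faint, I'll try a peroxidase secondary at 1:100 followed by fluorescein tyramide at 1:50.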